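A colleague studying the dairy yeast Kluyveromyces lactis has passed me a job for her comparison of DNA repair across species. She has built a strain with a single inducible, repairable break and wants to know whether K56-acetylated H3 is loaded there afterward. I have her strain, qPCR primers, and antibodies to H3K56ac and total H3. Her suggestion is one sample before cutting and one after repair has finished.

Those two samples could easily match even if plenty of marked H3 is loaded. ChIP only sees acetylation that survives until I fix the cells. In Saccharomyces cerevisiae, sirtuins seem to wipe it from a repaired site before it can pile up, and an active checkpoint does not save it. I could end up reporting a species difference that is really a detection failure. The support for this is slim and may not carry over to K. lactis, so my design has to test it.

First, and above all, I need to block removal. I will grow paired cultures, one untreated and one with the sirtuin inhibitor nicotinamide, added before nucleosomes return and kept in throughout. I will borrow 25 mM as a starting concentration.

Second, I need the right window. The mark can dwindle even with the drug, perhaps through histone exchange, so her late sample might still miss it. I will measure cutting and repair in both cultures and bunch my harvests around the time product shows up.

Third, I will pull down H3K56ac and H3 from each lysate, then amplify a site roughly 0.6 kb from the cut and a locus that is never cut.

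Fourth, I will work out R = (H3K56ac IP/input)/(H3 IP/input) and compare every point with the uninduced value. Each locus gets its own graph, since nicotinamide might lift acetylation everywhere.

Fifth, I will blot for Rad53 phosphorylation in case the drug changes the checkpoint.

If R climbs and falls only at the treated break, I can tell her that loading followed by quick deacetylation is likely, though I cannot name the sirtuin. Whether nucleosomes came back is a question for the total H3 curve. If treatment reveals nothing, I will check drug activity on a bulk H3K56ac blot, check specificity with an rtt109 deletion, and see whether transcription near my primers could be raising the background.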